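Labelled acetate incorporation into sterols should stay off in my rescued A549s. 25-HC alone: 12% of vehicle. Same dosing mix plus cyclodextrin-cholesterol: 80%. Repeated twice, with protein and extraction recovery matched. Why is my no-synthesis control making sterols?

Most likely the add-back has cancelled the 25-HC block. Feedback should keep synthesis off, but soluble cholesterol given with 25-HC can restore SREBP-2 target gene expression. Any phenotype rescued in those wells could therefore reflect cholesterol supply, restored intermediates or neutralised 25-HC. The mechanism is uncertain, but the cyclodextrin may be binding your 25-HC and keeping it from the cells. The complex may also be underloaded, leaving spare cyclodextrin to extract cholesterol and stimulate synthesis.

To check in your A549s, test vehicle, the complex and matched empty cyclodextrin, each with and without 25-HC. Empty carrier that undoes suppression but does little alone points to sequestration. If the complex alone raises incorporation, it is probably extracting cholesterol, whereas a good preparation should lower it. qPCR for HMGCS1, LDLR, FDFT1 and DHCR7 is a quick way to run this without label and see whether repression has lifted.

For the next rescue, keep the two apart. Load with fresh, saturated complex for one to two hours, starting around 10 to 20 µg/mL cholesterol, then wash and return to 25-HC medium. Calculate the dose from cholesterol content, since commercial powder is mostly carrier. If you need continuous supply, try 10 µg/mL cholesterol from ethanol, or LDL at about 50 µg protein/mL, bearing in mind that 25-HC reduces LDL uptake.

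Whichever route you use, trust the rescue when the phenotype recovers while acetate incorporation stays near 12% or below.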